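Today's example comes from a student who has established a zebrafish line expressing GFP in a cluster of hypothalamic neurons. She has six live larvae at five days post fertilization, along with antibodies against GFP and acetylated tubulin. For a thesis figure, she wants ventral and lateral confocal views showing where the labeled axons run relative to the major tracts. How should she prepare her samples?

Images like these are made by fixing the animal, letting antibodies soak into the tissue, and collecting optical sections through it. By five days, the eyes, jaw and gills stand between the objective and the surfaces she cares about, so the brain has to come out. Ordinarily, you fix in paraformaldehyde and dissect by hand.

When does that become a problem? At around five minutes a head, it becomes one when you have a hundred heads. Then it pays to fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains free together. But count her larvae. She has six, which means about half an hour with forceps. Merely working out a digestion time could use them all, and she would give up bright-field detail for almost no saving. She should dissect as usual.

First, she anesthetizes the larvae and fixes them in 4% paraformaldehyde in phosphate-buffered saline overnight at 4°C. The next morning, she washes them several times in buffer. Under a stereomicroscope, she pins each larva on a silicone-coated dish, removes the eyes, jaw and gills, and peels the skin off the brain. She works especially slowly underneath, where the hypothalamus lies. If she is new to this, she should practice on spare fixed larvae beforehand.

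Next, she permeabilizes the brains in buffer containing Triton X-100 and blocks for an hour with goat serum and bovine serum albumin. She adds both primary antibodies overnight at 4°C, washes thoroughly, and gives the fluorescent secondaries another cold night in the dark. After a final wash, she mounts each brain ventral side toward the objective, images it, and turns it for the lateral view.

Before choosing a specimen for the figure, she checks that its tubulin-stained tracts are unbroken, since a slip of the forceps can look like the end of a projection.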